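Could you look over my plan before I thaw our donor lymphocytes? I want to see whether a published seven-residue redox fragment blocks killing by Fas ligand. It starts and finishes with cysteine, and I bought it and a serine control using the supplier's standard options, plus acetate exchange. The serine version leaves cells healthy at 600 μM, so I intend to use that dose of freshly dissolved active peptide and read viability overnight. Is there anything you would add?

Reorder both peptides with N-terminal acetylation and C-terminal amidation, unless their certificates already show Ac- and -NH2. Standard synthesis leaves free ends, and papers often omit caps from the printed sequence, so check the original methods too. A fragment like yours can protect when capped and badly harm lymphocytes when uncapped. At 600 μM, I would expect your present stock to push survival well below that of untreated cells. The healthy serine control cannot clear it, since it lacks the thiols. Neither acetate exchange nor fresh preparation changes the ends.

1. Test the old and new stocks alone across 10 to 600 μM, using your planned medium, density and overnight exposure. This toxicity is poorly documented and has no known threshold.
2. Compute 100 × (treated − blank)/(untreated − blank), and accept doses scoring about 90% or higher.
3. Reduce the capped peptide for 30 minutes at 37°C with at least one dithiothreitol per disulfide, matching carryover in all controls.
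4. Add it together with Fas ligand, and require both preserved ATP and intact membranes before claiming rescue.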